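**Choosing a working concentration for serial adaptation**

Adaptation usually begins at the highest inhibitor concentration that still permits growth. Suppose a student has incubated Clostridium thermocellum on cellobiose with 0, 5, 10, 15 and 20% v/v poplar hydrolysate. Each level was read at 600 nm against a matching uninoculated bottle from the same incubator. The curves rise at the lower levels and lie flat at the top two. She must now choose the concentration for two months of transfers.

The tempting choice is 10%, but it assumes that the flat curves represent cultures that failed to grow. This organism can lighten poplar hydrolysate while the uninoculated bottle keeps its color. Each curve therefore shows added turbidity less lost absorbance. The highest concentrations have both the most color to lose and the weakest growth, so the error can be most serious exactly where the decision is made.

Reading uninoculated medium against water gives an upper bound on the error. If that value is comparable to the growth she would accept, or larger, she should repeat the series before choosing.

She samples replicate bottles immediately after inoculation and at intervals, keeping the 0% bottles as a check on the inoculum. She reads each mixed sample against water, centrifuges it, and promptly reads the clear liquid at the same dilution and path length. For every bottle and time, she calculates:

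**Cell OD = whole-culture OD − that sample's supernatant OD.**

Uninoculated bottles receive the same treatment to expose precipitates. Their supernatant reading minus a culture's supernatant reading estimates the signal hidden by fading.

A concentration permits growth when cell OD rises by more than replicate noise. Flat or doubtful cases need cell counts or washed-pellet protein. Sugar consumption and product formation add support, provided they are measured from time zero, because hydrolysate brings its own sugars and acetate. She then starts adaptation at the highest level with confirmed growth within a practical transfer interval. That may still be 10%, although a level rejected on this schedule could support growth after a longer lag.

The size of the fading is poorly established, so she should verify the subtraction against an independent biomass measure. If later transfers use cellulose, the solids will sediment with the cells, and pellet protein or nitrogen must replace OD.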